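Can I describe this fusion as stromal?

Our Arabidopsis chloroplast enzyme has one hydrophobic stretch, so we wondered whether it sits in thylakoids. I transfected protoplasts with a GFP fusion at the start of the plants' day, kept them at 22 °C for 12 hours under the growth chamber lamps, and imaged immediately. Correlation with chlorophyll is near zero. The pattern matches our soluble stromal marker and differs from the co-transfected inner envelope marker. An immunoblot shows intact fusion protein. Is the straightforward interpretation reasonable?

Near-zero correlations arise when GFP brightness does not track the chlorophyll in thylakoids, as happens for protein spread through the stroma. A thylakoid membrane protein can also give this pattern after dark incubation, when import continues but onward delivery may stall. Your cells spent their 12 hours under lamps during the plants' day, so that explanation does not apply.

Go ahead and report the fusion as stromal under these conditions. The envelope marker addresses the other likely compartment, and the blot argues against free GFP. You have no reason to change the incubation.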